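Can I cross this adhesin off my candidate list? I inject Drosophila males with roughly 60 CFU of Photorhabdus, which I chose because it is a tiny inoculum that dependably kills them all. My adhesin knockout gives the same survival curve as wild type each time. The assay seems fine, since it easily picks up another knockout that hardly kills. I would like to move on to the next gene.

Retest at a dose that lets a few wild-type-infected flies live before you cross it off. Dilute in threefold steps to reach 90–95% mortality, then run both strains at that level and threefold above it. Use over 50 flies per group, verify doses on plates, watch for about four days, and compare by log-rank test. With such a lethal bacterium, 60 CFU may be enough for a partly impaired strain to kill normally. Catching your nearly harmless knockout does not show that you would catch a subtle one.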